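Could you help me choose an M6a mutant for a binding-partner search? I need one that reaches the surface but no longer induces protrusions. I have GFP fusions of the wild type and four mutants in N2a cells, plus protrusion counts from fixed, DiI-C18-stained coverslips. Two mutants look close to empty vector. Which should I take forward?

Remeasure before choosing. DiI can leave thin M6a tubules unfilled, so an apparently inactive mutant may still make them. Uniform staining does not cancel an error that mainly affects cells with tubules.

1. Trace GFP for every variant. Use a GFP-tagged, non-tubulating surface membrane protein as your baseline.
2. Compare GFP counts and lengths in living and fixed cells for all constructs, including that control. Fixation can erase or shorten protrusions, so use live measurements if either drops.
3. Check your old images by dividing DiI counts and matched lengths by independently traced GFP values. Ratios below one beyond retracing error disqualify the DiI numbers. The evidence for poor filling is qualitative and from one protein, so there is no standard correction. If you still want a dye, switch to red fusions and validate NBD-C6-sphingomyelin, which shows tips better.
4. Count protrusions exceeding 5 µm in roughly 30 cells per construct.

Take forward a surface-localized mutant that still resembles the tagged control while the wild type clearly exceeds it.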